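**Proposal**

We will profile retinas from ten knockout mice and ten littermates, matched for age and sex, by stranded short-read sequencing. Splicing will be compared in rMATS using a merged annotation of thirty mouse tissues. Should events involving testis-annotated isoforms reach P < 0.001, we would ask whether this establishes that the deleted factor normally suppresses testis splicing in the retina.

**Review**

Genetic background is the obvious concern, but littermate controls address it.

My concern is that the analysis is handed descriptions of things that may be absent, and significance is then taken as proof of presence. A difference in counts can't supply that proof. Signal from shared parts can probably be credited to the wrong whole.

A testis isoform sharing junctions with an altered retinal transcript could thus appear regulated without ever being made, suggesting a testis programme where there is none.

Since rMATS constructs events from annotated isoforms, unexpressed ones can swell its results with false structures as well as real events, and the proposed threshold won't exclude every false one. Please verify the retinal and testis paths separately, preferably with long reads. Otherwise require split reads at every defining junction, pooling genotypes to retain knockout-only forms. These checks are unvalidated as a filter, so the central claim also needs RT-PCR, which should recover the testis path from knockout retina if you are right.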